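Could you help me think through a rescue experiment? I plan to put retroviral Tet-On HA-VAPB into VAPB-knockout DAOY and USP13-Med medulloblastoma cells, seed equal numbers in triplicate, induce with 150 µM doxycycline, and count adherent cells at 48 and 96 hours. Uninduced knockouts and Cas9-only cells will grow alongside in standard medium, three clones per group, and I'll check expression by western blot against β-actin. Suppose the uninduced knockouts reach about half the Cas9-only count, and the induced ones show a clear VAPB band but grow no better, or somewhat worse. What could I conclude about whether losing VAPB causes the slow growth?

A Tet-On rescue assumes that the inducer switches on the transgene without otherwise affecting growth. The system was established in mammalian cell lines at roughly 0.01 to 2 µg/ml doxycycline, where that is usually a fair approximation. However, 150 µM is about 70 µg/ml, some 70 times a typical working dose.

Doxycycline inhibits mitochondrial ribosomes as well as bacterial ones. At tens of µg/ml, respiratory chain proteins become depleted over successive divisions, proliferation commonly slows, and cells may die or detach. There is no reason to expect these medulloblastoma lines to be exempt, and adherent counts at 48 and 96 hours capture all of those effects. To conceal a complete rescue, the drug need only halve the final count, which means losing one doubling in four days. That is quite likely at this dose. Because both comparison groups grow in standard medium, neither reveals the penalty, and the blot can still look convincing because VAPB and β-actin are made on cytosolic ribosomes.

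A second possibility is that excess or tagged VAPB functions poorly, since overexpression can disturb ER organisation. This would matter mainly if the band greatly exceeded the endogenous level, and it is a weaker explanation than the drug exposure.

The result would therefore neither support nor exclude VAPB loss as the cause of slow growth. The knockout comparison remains suggestive, but doxycycline toxicity would probably mask any rescue. The experiment should be repeated after titrating roughly 10 to 1,000 ng/ml and choosing the lowest dose that gives near-endogenous expression with an anti-VAPB antibody. Cas9-only cells and empty-vector knockouts should each be grown with and without that dose. Recovery towards the treated Cas9-only count, specifically in cells expressing HA-VAPB, would then support causation.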